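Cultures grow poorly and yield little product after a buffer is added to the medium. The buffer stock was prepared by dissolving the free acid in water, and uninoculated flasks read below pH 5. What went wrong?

The buffer stock was almost certainly never adjusted to the working pH. Free acids such as MOPS or MES give acidic solutions until you add base, so the stock acidified the medium and inhibited growth.

- Remake the stock by dissolving the acid in about 70% of the final volume, titrating with NaOH or KOH to your target pH, topping up and filter sterilising. Expect to need about half a mole of base per mole of buffer at its pKa.
- Check the pH of the complete medium before inoculating, and start from a fresh seed culture.
- Include a flask of the original recipe. If growth is still poor at the correct pH, halve the buffer concentration, and check that its pKa is within a unit of your target.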